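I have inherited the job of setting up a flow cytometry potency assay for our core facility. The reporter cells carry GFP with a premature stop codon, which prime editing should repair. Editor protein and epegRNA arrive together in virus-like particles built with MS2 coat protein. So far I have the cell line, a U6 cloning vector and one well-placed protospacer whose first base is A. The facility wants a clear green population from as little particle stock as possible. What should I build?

Getting signal from little stock depends on how much working editor each particle holds. EpegRNAs bind Cas9 less tightly than ordinary guides and tend to run short, and my reporter cells cannot make more. That makes my reflex of putting a G ahead of the A a bad bet. The overhang probably hampers loading and may slow nicking. At a sensitive site, I could be left with only a third to a fifth of the editing.

So I will hold the spacer to 20 bases. My first build copies the 20 directly upstream of the PAM, A included. My second swaps that A for G and leaves the other 19 alone. I will make the 21-base form purely as a benchmark. Before ordering, I need to trace the promoter junction, since the software, sticky end or backbone could slip a G back in.

Each scaffold gets a single MS2 hairpin in stem-loop 2, as more can hurt. If the codons allow, each template also gets the same silent changes beside the repair to help it escape mismatch repair.

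I will make and concentrate all three stocks together, match them by capsid ELISA, and titrate them in replicate wells. Around day three, I will measure the green fraction of live single cells and compare the rising parts of the curves. Fluorescence does not reveal every outcome, so I will also sequence and divide correct reads without indels by total aligned reads.

Should few cells turn green, I will transfect guide plasmid into some wells and editor plasmid into others a day ahead of dosing. Improvement with just the guide points to a guide shortage. RT-qPCR spanning spacer to 3′ extension, expressed per particle, will check loading.

Only a few cultured-cell targets support this design rule, so my titration gets the final say.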